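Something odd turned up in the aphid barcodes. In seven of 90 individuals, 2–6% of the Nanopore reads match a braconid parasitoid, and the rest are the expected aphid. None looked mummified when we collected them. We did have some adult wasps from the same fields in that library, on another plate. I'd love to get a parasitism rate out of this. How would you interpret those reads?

They could well be real parasitism, since braconid eggs and young larvae develop inside normal-looking aphids for about a week before mummification, and could easily contribute a few percent of the reads. However, the adult wasps in the same library could produce the same signal, so I'd treat the seven as candidates for now.

Start by building a consensus of the braconid reads from each aphid and comparing it with your adult wasps. A species or clearly distinct haplotype absent from the adults is good evidence of a real parasitoid. An identical match is inconclusive, because wasps from the same fields are just what you'd expect inside these aphids.

Then look at the tags, since loose matching of noisy reads can confuse even well-separated ones. Demultiplex again, requiring strict matches at both ends (start at two edits for 15-base tags on R9, fewer for shorter tags) and discarding overlong reads or those with internal primers. If the wasp share collapses as you tighten matching, suspect misassignment, because real parasitoid reads should keep roughly their share. Check whether the seven share a tag or plate position with a wasp, and count wasp reads in the blanks, unused tag combinations and other 83 aphids. Leakage tends to follow shared tags or leave a low background everywhere, whereas seven clear positives against a clean background favour parasitism. Compare absolute counts too, since 5% of 60 reads is only three. Aphid reads in the wasp samples can also indicate how much leakage occurred.

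The deciding test is a fresh PCR on the original aphid extracts with published aphidiine-specific primers, set up away from wasp DNA and amplicons, with blanks. Sanger sequence the positives. This excludes sequencing cross-talk, though not contamination of the extracts, so consider whether wasps and aphids shared ethanol or forceps.

For a rate, screen all 90 that way, because general barcoding primers can miss eggs and small larvae. If only these seven hold up, that is 7.8%, with a 95% confidence interval of roughly 4 to 15%. Report it as the prevalence of parasitoid DNA in unmummified aphids, since some parasitoids never complete development. Rearing some live aphids for two weeks next time would give you an independent estimate.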